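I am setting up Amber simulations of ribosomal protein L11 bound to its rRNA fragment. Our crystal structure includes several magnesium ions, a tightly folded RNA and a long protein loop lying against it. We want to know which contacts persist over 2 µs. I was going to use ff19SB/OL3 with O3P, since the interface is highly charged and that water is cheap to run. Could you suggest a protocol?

Change the water first. With ff19SB/OL3, polarizable O3P can disorganize a bound protein within hundreds of nanoseconds, so your contact lifetimes could reflect damage. Simply switching to OPC is not enough, because it can disrupt interfaces and intricate RNA folds over microseconds.

1. List the vulnerable parts: your long loop, the termini, the magnesium sites and the RNA tertiary contacts.
2. Build two fixed-charge systems with matching ion parameters, ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. The second gives tighter interfaces and may better protect folds that rely on 2′-OH contacts.
3. Restrain the structural magnesium ions so that they cannot escape.
4. Solvate with at least 10 Å padding and 0.15 M salt. Minimize, then equilibrate with restraints on all solute atoms, then heavy atoms, then the backbone, then nothing.
5. Run about four 500 ns replicas per system. For OPC, you can use NPT at 310 K with 4 fs steps and hydrogen mass repartitioning.
6. Extend to 2 µs, following interface and tertiary contacts the whole way. This matters greatly, since losses may begin after 500 ns. Treat a loss confined to one setup as model dependent.
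7. Calculate protein and RNA RMSD separately, since normal RNA can accompany a failing protein. A high, broad protein distribution is a warning, while a narrow, shifted one may be relaxation. Check residue fluctuations, metal distances and principal component loadings, and look at whatever moves before counting it as sampling.
8. Count interface hydrogen bonds using strict (under 3.0 Å, over 135°) and loose (under 3.5 Å, over 120°) criteria. The definition alone can double a count, so compare like with like.

Evidence on O3P is limited, and evidence for interface loss in OPC is thinner still, so your paired runs are the check for L11. Even a stable result needs experimental support before you call it accurate.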